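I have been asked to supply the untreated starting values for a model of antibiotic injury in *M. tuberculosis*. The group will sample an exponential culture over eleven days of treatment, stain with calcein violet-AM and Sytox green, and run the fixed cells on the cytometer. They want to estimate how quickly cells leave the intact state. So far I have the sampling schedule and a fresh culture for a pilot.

Every fitted rate will depend on my starting value, so I will enter 90–95% calcein-only and 0–5% Sytox-only. I could be tempted to mark that down to 60–70% for the waxy wall and the fixative. However, the dye loads well and both signals withstand fixation, so I would be labelling over a quarter of the culture as injured for no reason. The range has only one laboratory's chemostat-derived H37Rv behind it, which is why I still need the pilot.

I will dissolve a fresh vial of calcein violet-AM in 25 µl DMSO and add 0.5 µl to 100 µl of dilute culture, with Sytox at 0.2 µM final. After an hour in darkness at 37°C, I will spin at about 2,900 × g for two minutes and resuspend in buffered 4% formaldehyde for 30 minutes. Nothing leaves containment without locally validated inactivation. I will read calcein at 405 nm excitation through 450/50, and Sytox at 488 nm through 530/40.

The gates need the most care. Over 95% of unstained cells belong in the double-negative gate, and they set my calcein threshold. My Sytox boundary must go around the full live cluster of the dual-stained, untreated sample, or background fluorescence will look like injury. Dual-stained, heat-killed cells define the dead polygon, leaving the remaining upper region as double-positive. I will check spillover with single stains and recovery with 0, 25, 50, 75 and 100% killed mixtures.

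The baseline will also move. Untreated cells drift into the double-positive gate, leaving roughly 70–80% calcein-only after a week and 60% by day 11. I need an age-matched control at each sampling, or the model will attribute ageing to the drug.

Finally, I will request colony counts, because a treated cell can retain calcein without being able to regrow.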